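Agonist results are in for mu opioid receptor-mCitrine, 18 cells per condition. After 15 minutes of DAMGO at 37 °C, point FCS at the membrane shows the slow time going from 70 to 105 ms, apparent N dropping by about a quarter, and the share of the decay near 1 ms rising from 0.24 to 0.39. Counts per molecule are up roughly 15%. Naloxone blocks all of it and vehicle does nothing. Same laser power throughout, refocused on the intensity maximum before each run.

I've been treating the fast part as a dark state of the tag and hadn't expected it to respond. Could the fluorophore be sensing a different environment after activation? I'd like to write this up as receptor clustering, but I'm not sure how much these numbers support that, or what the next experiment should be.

These numbers show a receptor-specific response, but internalization explains them at least as well as clustering. Your 1 ms decay may be diffusion of receptor on internal membranes, since the focus reaches into the cytoplasm. Losing surface receptors would then lower N and raise the fast share, while pits and endosomes can add slow, bright events.

Citrine is pH sensitive, but I wouldn't infer environmental sensing before showing that the fast term is photophysical. First double the pinhole diameter, which lengthens diffusion times but barely affects blinking, then run power and z-series. An intracellular share should grow inward. If so, refit both conditions with slow 2D plus fast 3D diffusion, multiplied by a microsecond photophysics term.

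Check your definition of N too: a dark-state correction alone would raise brightness by about 25% with those fractions, exceeding your 15%.

Next, repeat at 2, 5 and 15 minutes with endocytosis blocked by dynamin K44A, checking surface receptor independently. Persistent slowing and increased brightness against a monomeric control would support clustering, possibly in coated pits, so include a clathrin marker. For now, report reduced mobility and apparent particle number.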